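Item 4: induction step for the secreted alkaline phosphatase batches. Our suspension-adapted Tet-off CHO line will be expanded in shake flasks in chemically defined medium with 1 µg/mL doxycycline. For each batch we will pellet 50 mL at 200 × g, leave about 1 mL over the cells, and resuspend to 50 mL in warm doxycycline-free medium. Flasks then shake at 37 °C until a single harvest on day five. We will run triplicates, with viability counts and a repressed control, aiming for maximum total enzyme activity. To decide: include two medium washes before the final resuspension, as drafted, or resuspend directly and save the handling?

Leaving 1 mL over the pellet and resuspending to 50 mL dilutes the doxycycline fiftyfold, from 1 µg/mL to about 20 ng/mL. Tet-off systems are typically strongly repressed at a few nanograms per millilitre, and can be partly repressed below that. Direct resuspension would therefore put the cells into medium that is still likely to hold the promoter off.

Suppose the day-five harvest shows high activity. Promoter leak or endogenous phosphatase could contribute, but both would also appear in the repressed control. Enzyme carried over from expansion would be diluted with the old medium, and the viability counts would expose large differences in growth or lysis. A clear excess over the control would thus mean real induction. It would not mean maximum yield, however, because a culture that escaped repression only on day four could still comfortably exceed that control.

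Suppose instead that activity is low. Healthy cells and closely agreeing triplicates would suggest a poorly producing line, yet residual doxycycline would give exactly the same picture, since every flask receives the same carryover. Decay at 37 °C is not a dependable remedy. Falling from 20 ng/mL to well below 1 ng/mL takes five or more half-lives, and any time spent waiting comes out of a fixed five-day production window.

With the same residual volume and 50 mL at each step, one wash before the final resuspension leaves about 0.4 ng/mL, which could still reduce expression. Two leave about 0.008 ng/mL. Drug released from the cells will raise the true concentration somewhat, which makes the margin from the second wash more valuable.

The cost is two further spins, with some risk of cell loss and stress. Suspension-adapted CHO cells generally tolerate 200 × g well, and leaving a millilitre behind protects the pellet. A modest loss of cells would cost much less enzyme than days of repression.

Keep the two medium washes as drafted, using the full 50 mL of warm doxycycline-free medium for each.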